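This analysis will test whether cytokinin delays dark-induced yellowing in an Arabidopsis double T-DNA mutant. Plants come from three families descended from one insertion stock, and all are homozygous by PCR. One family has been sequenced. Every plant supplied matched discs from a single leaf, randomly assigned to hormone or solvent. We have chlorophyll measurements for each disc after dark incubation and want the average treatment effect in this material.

Each pair of measurements comes from one leaf, divided between two solutions, so the treated and control tissue share a genome. That determines how much genetic checking is needed.

Families from a PCR-homozygous stock can differ by a large rearrangement next to their common insertion. When differences between lines are attributed to particular mutations, each line needs its own sequence and depth profile. Our contrast lies within plants. Whatever flanks the insertion is the same in both treatments and cannot be confounded with the hormone, so we will proceed with a standard paired analysis without further sequencing.

For each plant, we will average chlorophyll per unit area within each treatment and subtract the solvent value from the hormone value. After inspecting these differences for outliers and strong skew, we will apply a paired t-test. The 95% confidence interval will be the mean difference ± t × s/√n, where s is the standard deviation of the differences, n counts plants, and t is the critical value for n − 1 degrees of freedom.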